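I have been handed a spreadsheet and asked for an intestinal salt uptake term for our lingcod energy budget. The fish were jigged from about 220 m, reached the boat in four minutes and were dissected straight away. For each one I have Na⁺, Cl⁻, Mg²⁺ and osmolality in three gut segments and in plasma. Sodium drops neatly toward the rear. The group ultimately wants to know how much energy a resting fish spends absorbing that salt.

Ordinarily I would combine the concentration drop with fluid flow and convert the uptake into energy. But the drop may have arisen on the line. Rapid ascent seems to force seawater into the anterior gut, even without a swim bladder, so I could be assigning a metabolic cost to simple mixing.

I will first look for high anterior Na⁺, low Mg²⁺ and an osmolality around 100 mOsm/kg above plasma. At rest, those osmolalities should almost agree.

What I really need is new fish, recovered in aerated seawater at bottom temperature, plus a few sampled at capture for comparison. As the necessary recovery time is unknown, I will sample across two to six weeks and look for steady values. Each fish gets at least four days unfed and unhandled, followed by the same blood and segment collection.

Only recovered concentrations will enter the budget, with a caveat about surface pressure. Until then, I will mark the spreadsheet as post-capture and leave the resting term unestimated.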